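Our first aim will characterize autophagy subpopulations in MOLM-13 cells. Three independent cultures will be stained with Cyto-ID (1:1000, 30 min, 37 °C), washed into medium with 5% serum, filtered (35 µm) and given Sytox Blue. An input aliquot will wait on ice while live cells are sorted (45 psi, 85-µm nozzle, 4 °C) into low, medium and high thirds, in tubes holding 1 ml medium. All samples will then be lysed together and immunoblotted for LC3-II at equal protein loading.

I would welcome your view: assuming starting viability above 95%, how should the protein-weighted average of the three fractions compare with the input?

It helps to follow a cell through the afternoon. It spends thirty minutes warm in dye, then is washed and filtered, and up to that point input and sorted cells have the same history. Any effect of staining on LC3-II is shared. The input cell then sits on ice, while its sister waits at 4 °C under about three atmospheres of extra pressure, crosses the nozzle in microseconds and lands in medium that is gradually diluted by sheath fluid.

Could that jolt, or the thinner nutrients, change its autophagy? Both can trigger stress signalling, but to shift a blot noticeably the cell must lipidate or degrade perhaps a fifth or more of its LC3-II pool. That takes enzyme activity and membrane traffic, typically over tens of minutes at 37 °C, and both nearly stop at 4 °C. With the collection tubes and spins kept cold, the cell reaches lysis with little opportunity to respond.

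The sorter also discards dead cells that remain in the input. At under 5% of the population, these would need several times the usual LC3-II per unit protein to matter, which is unlikely in a healthy culture. Finally, the cell is pelleted out of medium containing serum, and leftover albumin could inflate the protein reading of a small sorted pellet. The usual cold PBS washes, applied to all samples, take care of that.

I would therefore expect the protein-weighted average to match the input within immunoblot precision, roughly 10 to 20%. The three thirds together reconstitute the live population, so multiply each fraction's LC3-II signal by its share of total recovered protein and add them up, using one blot in its linear range. If Cyto-ID tracks LC3-II, the low fraction should fall below the input and the high fraction above it.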